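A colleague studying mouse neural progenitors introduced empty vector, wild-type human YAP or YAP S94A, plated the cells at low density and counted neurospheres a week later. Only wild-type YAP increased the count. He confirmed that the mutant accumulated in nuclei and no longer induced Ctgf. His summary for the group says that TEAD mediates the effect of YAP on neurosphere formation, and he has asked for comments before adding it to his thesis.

Most people would reach for S94A first, as he did, but it establishes only a need for the mutated region. The substitution impairs SRF association as well as TEAD binding. In basal-type mammary cells, it can even erase responses that rise when TEAD is removed. Support for the SRF route is limited, and neural progenitors may well use TEAD. Nuclear staining cannot settle that, nor can Ctgf, which responds to both factors.

The deciding experiment is to knock down all expressed Tead paralogs together while keeping YAP wild type. He needs four groups: vector and YAP, each with control or Tead shRNA. Cyr61 and Ankrd1 should fall and the cultures should remain healthy before he interprets any counts.

He should then inspect the baselines and calculate (YAP − vector with knockdown) / (YAP − vector with control shRNA). A result near zero supports his sentence, subject to rescue with shRNA-resistant TEAD. An intermediate result suggests partial dependence or insufficient knockdown. A result near or above one should send him to test other partners, including SRF.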